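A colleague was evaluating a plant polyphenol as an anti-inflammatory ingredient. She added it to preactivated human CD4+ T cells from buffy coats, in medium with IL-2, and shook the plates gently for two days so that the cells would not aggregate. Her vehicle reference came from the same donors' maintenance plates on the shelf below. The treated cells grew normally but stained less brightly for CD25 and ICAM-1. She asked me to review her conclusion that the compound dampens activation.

The missing control is a shaken vehicle well. Prolonged gentle agitation can lower CD25 and ICAM-1 by itself, despite earlier activation and added IL-2, so an inert compound could have produced this picture. Normal growth does not show that activation held steady. I recommended repeating the work as follows.

1. Activate each donor's cells as one batch, then divide them among static vehicle, static compound, shaken vehicle and shaken compound wells. This matters most, because it gives each treatment its own baseline.

2. Keep plates, volumes and densities identical. If the shaker needs wider wells, add static wells of that width, since geometry also changes contact.

3. Stain for both markers at the split, at about 48 hours and at any other harvest. Record intensity over all live single cells alongside percent positive, which can miss dimming.

4. In vehicle wells, calculate d = log2(shaken intensity / static intensity) for each donor and marker. Expect it to be below zero. Support for this is limited, findings vary between labs, and no typical size is established, so check it in a pilot and use the mean and spread to choose donor numbers.

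5. Calculate log2(compound / vehicle) separately for shaken and static cultures, and compare the two within donors. A compound that suppresses these markers should lower them relative to vehicle cells handled the same way.

6. Confirm that shaking reduced aggregates and left viability intact.

7. If d is negative, report other differences between shaken and static wells as combined effects of agitation, contact and activation state. To examine contact itself, limit it another way, such as by blocking LFA-1 in static wells.

Until those controls are run, her data cannot say how much of the dimming belongs to the polyphenol.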